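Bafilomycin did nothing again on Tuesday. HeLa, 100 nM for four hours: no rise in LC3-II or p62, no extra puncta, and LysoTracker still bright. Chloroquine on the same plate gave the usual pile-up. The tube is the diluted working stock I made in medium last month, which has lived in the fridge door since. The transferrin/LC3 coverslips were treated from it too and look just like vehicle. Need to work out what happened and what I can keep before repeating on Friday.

My bafilomycin has almost certainly gone off after a month in medium. Bright LysoTracker means the lysosomes stayed acidic, and chloroquine shows the cells and readouts work.

1. I'll bin the tube and flag every experiment that used it.
2. I can keep the vehicle and chloroquine data. The bafilomycin samples, including those transferrin/LC3 coverslips, need repeating.
3. Before Friday, I'll test frozen DMSO stock, freshly diluted to 100 nM, for an hour. LysoTracker should largely vanish. If it doesn't, I need a new vial, with chloroquine as a stopgap for flux blots only, since it can put LC3 on endosomes.
4. From now on, I'll store single-use 100 µM aliquots in DMSO, dark at -20°C, and dilute 1:1000 just before use, with matched vehicle and a LysoTracker well alongside.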